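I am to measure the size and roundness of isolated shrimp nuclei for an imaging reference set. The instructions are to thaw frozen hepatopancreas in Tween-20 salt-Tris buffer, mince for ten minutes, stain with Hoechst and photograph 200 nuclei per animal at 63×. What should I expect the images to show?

The extraction is generous, presumably to make sure that it works. But beyond an optimum, more treatment returns less product. Ketone labelling in natural organic matter behaves this way, falling off at high reagent doses for no known reason.

My overdose would be the lysis, and my product undamaged nuclei. I expect torn or blebbed outlines, and I could end up recording them as normal variation.

With this particular tissue, freezing and thawing in buffer does the releasing. Tween probably just erodes the freed nuclei, and can leave them unfit for use. I'll make the buffer without it, limit disruption to a minute of cutting and a minute of pipetting on ice, and sieve at 40 µm followed by 20 µm. Then I'll inspect one stained slide for intact edges before measuring anything.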